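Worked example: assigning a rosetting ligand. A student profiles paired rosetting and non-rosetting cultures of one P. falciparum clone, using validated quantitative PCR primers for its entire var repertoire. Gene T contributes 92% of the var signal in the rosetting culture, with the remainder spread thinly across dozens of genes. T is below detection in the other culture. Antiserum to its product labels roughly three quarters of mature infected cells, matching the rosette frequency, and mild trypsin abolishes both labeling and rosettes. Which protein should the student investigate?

The student should investigate the product of T. Several candidates need testing when selection leaves two or more abundant, enriched var transcripts. In that circumstance, a passenger may be displayed beside the adhesin and give equally persuasive staining, although the evidence for this comes from very few cultured lines. Here the assay covers the whole repertoire and finds just one abundant transcript. The ordinary interpretation of one variant per cell applies, and only functional confirmation remains.

The student expresses the NTS-DBLα region of T and incubates it with uninfected erythrocytes, beginning at 100 µg/ml for one hour on ice. Binding is read by flow cytometry against domains from known rosetting and non-rosetting variants. IgG raised to the region is then added to rosetting cultures at 0.1–100 µg/ml for one hour at 37°C, with IgG to an unrelated variant as the control.

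Specific binding and disruption, together with the existing surface staining, establish the assignment. There is no reason to make proteins from the trace transcripts at this stage.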